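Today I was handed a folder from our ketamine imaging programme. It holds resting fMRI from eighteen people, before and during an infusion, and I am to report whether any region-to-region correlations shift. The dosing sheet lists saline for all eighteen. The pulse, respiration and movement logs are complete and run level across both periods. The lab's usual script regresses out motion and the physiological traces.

Do I need more than the script? I would if these people had received ketamine. Its effects on the body can leave structured artefacts that survive regression, so apparent increases may give way to decreases after independent component denoising. I would then compare pipelines and check regressor count with phase-randomised copies.

But everyone here received saline, and their logs are steady. There is no drug-driven noise to separate out. I will run the usual script, test atanh(r_during) − atanh(r_before) across people, control the false discovery rate, and state which clean-up I used.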